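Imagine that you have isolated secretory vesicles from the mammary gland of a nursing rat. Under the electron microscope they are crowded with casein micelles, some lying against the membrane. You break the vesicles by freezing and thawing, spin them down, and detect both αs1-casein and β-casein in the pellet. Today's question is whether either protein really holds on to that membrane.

You will probably suggest carbonate at pH 11.2. Yet in organelles this full, it leaves a little soluble content behind. Add saponin, DTT and molar KCl, and some still stays. Run a gradient, and part of it rises with the membranes, looking just like bound protein. It may be aggregated or trapped, but we do not know.

So you have two jobs, opening the vesicle and taking the micelles apart. Use 0.1% saponin for the first. For the second, supply it in 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20, buffered at pH 7.4 with 25 mM HEPES-KOH. Allow half an hour in the cold, pellet and wash the membranes, then float them from 60% sucrose overlaid with 40% and 10%.

What should you see? The β-casein clears, while some αs1-casein still rises. Our confidence comes from qualitative blots, so check for yourselves that calnexin floats and soluble protein disulfide isomerase washes out. And remember that the surviving casein could be gripping either lipid or another protein.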